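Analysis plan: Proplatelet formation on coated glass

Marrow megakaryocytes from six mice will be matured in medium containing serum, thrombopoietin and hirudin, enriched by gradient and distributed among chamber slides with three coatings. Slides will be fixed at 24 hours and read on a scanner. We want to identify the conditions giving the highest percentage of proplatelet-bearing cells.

Conventional replating in growth medium could depress formation on every coating, because serum promotes cycling and proplatelets emerge mainly in G1. We will therefore wash cells into warm, serum-free DMEM immediately after enrichment, which apparently arrests them there and makes hirudin dispensable.

Because this benefit is not consistent across laboratories, each mouse will also supply complete-medium chambers, with thrombopoietin unchanged. For each coating, we will calculate the percentage of all megakaryocytes bearing proplatelets and estimate the within-mouse difference between media. Viability and absolute counts will reveal gains caused merely by cell loss.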